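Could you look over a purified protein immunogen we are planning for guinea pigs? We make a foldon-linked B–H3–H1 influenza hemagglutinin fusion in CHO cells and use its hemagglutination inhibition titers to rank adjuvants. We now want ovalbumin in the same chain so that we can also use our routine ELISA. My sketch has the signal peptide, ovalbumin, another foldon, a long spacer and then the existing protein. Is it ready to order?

Redraw it as signal peptide, B, H3, H1, ovalbumin. B hemagglutinin can raise weaker inhibition titers when another domain precedes it, and adjacent H3 may suffer too, leaving you less signal for ranking adjuvants. Multiple foldons are acceptable, but neither they nor your spacer can be trusted to compensate for putting B second.

This advice extrapolates from sparse mouse mRNA evidence. Before screening adjuvants, compare the new and original proteins against all three strains, and try ovalbumin at both ends if feasible.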